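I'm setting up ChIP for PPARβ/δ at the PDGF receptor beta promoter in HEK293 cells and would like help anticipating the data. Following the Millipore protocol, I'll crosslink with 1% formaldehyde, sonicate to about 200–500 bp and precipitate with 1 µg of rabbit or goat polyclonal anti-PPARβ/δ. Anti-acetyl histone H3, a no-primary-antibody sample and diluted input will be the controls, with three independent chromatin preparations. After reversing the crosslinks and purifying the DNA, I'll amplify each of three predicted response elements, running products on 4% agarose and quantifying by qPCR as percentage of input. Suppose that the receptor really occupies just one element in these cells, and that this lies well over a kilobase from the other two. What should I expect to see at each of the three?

The first consideration is whether signal from the occupied element could spread to the others. A fragment must carry both the bound receptor and the amplified sequence to contribute. With fragments of 200–500 bp and a separation well over a kilobase, only a small tail of long fragments could do so. Even signal across the sites would require much poorer shearing than specified.

Nonspecific recovery also deserves thought. Beads and antibodies retain some chromatin, and the no-primary sample measures only the bead contribution. Endpoint PCR can amplify this background into visible bands at all three elements. However, general stickiness should affect three regions of the same promoter fairly similarly, and it would have to rival the specific recovery to hide the occupied site. That is unlikely with a working antibody. The two unoccupied elements provide a background comparison within the same precipitation, and species-matched IgG would define it further.

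The two antibodies may also give different yields. In particular, goat IgG binds protein A poorly, so it needs protein G beads. This would affect the strength of the signal without moving it to another element.

The expected result is therefore selective enrichment at the occupied element, with the other two at or near background. As a rough guide, the occupied site might give a few tenths of a percent of input or less, several times the recovery at the others, although the absolute values depend on the antibody and receptor abundance. The gel should show a stronger band there and faint or absent bands elsewhere, with qPCR deciding the matter if the bands saturate. Input should amplify at all three, and the no-primary sample should be low throughout. Acetyl H3 may be enriched at all three, because it reflects regional chromatin state independently of which element the receptor occupies.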